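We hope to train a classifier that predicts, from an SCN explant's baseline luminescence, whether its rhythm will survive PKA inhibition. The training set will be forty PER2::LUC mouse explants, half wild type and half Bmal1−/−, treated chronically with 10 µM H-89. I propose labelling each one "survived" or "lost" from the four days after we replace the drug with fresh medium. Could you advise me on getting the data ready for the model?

Fix the labels first, or your model is likely to learn genotype and call it permanent loss. Wild-type explants recover immediately when chronic H-89 is washed out, but Bmal1−/− explants usually restart only after a second washout. Only qualitative observation supports this, so there is no rate with which to adjust the labels afterward. At day four, mark flat mutants as pending and lift their membranes into fresh drug-free medium again. Keep recording, with a week as a reasonable first choice. Label those with repeated peaks, however unevenly spaced, as "survived", and train on those final outcomes.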